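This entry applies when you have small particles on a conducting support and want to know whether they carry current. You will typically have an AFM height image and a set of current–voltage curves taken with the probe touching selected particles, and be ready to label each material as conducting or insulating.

1. Measure insulating and conducting reference particles under your sample's conditions, because leakage can resemble conduction up to roughly 20 nm, far outside tunnelling range.
2. Plot zero-bias dI/dV against measured probe height above the support, because diameter can exaggerate the gap.
3. Mark where the insulator reaches noise while the conductor stays high. Check this on each setup, since reported limits vary and some are far lower.
4. Classify only particles above that mark. Report current below it as indistinguishable from leakage, because it proves neither conduction nor insulation.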